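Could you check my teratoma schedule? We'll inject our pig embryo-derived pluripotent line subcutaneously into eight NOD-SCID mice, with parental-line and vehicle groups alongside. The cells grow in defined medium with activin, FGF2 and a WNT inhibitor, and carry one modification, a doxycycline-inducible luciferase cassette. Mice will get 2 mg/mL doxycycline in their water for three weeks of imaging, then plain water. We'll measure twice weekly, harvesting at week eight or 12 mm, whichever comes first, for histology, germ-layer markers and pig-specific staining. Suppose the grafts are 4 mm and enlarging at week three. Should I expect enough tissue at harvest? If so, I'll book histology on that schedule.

A roughly spherical graft 4 mm across holds about 34 cubic millimetres, while one at 12 mm holds about 900. That is a 27-fold increase, or nearly five doublings, with five weeks available. Weekly doubling would reach the limit at about week eight, and doubling only every fortnight would still give a graft of around 7 mm.

How much does the histology consume? Routine staining, germ-layer markers and pig-specific staining need a few dozen sections at about five micrometres each. Even a 4 mm nodule offers hundreds, allowing for shrinkage and trimming. Cysts or host stroma could reduce the useful fraction, but the margin is large, and eight mice allow for an occasional poor graft.

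Could growth stop when the water changes? Doxycycline clears within days, which would matter if it drove factors that maintained the cells. Here it drives only luciferase, so withdrawal removes the imaging signal while calipers continue to track size. The parental group also provides a comparison for any effect of the cassette.

Nor is growth at week three likely to be borrowed from the culture medium. The small amounts of activin, FGF2 and WNT inhibitor carried in with the cells would disperse in hours to days. A graft enlarging after twenty-one days has long been growing without them, and their loss favours the differentiation the assay needs. Injection swelling should likewise be subsiding by then, with the vehicle group showing what the injection alone leaves behind.

Faster growth would simply bring collection forward. Doubling every four days would reach 12 mm near week six, with diameter rising by about a fifth between measurements, so the approach would be visible. The size rule already covers that case, and early samples can wait in paraffin blocks.

Yes, grafts that are 4 mm and enlarging at week three should give ample tissue, although only the sections can establish whether all three germ layers formed. Book histology on the schedule you have.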